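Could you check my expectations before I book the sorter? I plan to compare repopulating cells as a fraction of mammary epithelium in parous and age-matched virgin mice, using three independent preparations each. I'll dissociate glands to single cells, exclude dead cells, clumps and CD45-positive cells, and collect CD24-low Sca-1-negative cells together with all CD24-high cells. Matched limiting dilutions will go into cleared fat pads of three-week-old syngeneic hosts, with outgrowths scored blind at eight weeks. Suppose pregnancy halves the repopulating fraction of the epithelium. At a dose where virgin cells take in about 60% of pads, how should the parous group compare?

I'd start by converting the take rate into repopulating units. If one unit is enough for an outgrowth, 40% empty pads implies −ln(0.4), or about 0.92 units per injection. Halving that gives 0.46.

Would the sort hide that change? If pregnancy shifted the basal-to-luminal balance, transplanting basal cells alone could miss it. But you are collecting the CD24-low Sca-1-negative basal cells, which hold most repopulating activity, together with all the CD24-high luminal cells. That is essentially the whole epithelium, so a shift in composition carries through to the injection.

I also wonder about dilution by non-epithelial cells, since you don't exclude CD31. However, most stromal cells are CD24-negative and endothelium is largely Sca-1-positive, so your gates should remove most of both. Contaminants would have to make up roughly half of one group's cells to mimic a twofold effect, which seems unlikely.

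So I'd expect takes in about 37% of parous pads against 60% of virgin pads, with twice as many parous cells needed to reach 60%. Go ahead and book the sorter, and keep the two collected populations in their natural proportions.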